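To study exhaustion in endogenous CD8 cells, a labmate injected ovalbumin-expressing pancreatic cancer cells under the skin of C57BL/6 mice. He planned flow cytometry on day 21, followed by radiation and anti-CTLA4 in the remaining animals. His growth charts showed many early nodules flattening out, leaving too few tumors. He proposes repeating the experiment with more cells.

Such charts arise when newly primed CD8 cells attack antigenic grafts, which can defeat larger inocula too. One intraperitoneal injection of 200 µg of depleting anti-CD8 on day 0 can let all his grafts establish. Around day 21, CD8 cells should be back, crowding the tumors and expressing exhaustion markers; he should confirm this in a pilot. He also needs undepleted treated controls and staining for the residency marker CD103, because suppressing the implantation response can prevent cures by his intended therapy. Whether that happens with his three-week delay has not been tested.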